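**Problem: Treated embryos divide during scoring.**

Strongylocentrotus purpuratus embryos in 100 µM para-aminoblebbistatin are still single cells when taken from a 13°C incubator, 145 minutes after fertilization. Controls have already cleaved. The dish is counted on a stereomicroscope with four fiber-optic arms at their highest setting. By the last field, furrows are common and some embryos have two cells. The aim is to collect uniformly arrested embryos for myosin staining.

**Likely cause:** Intense white light can release this arrest in 5–7 minutes without washout, even though the inhibitor is described as photostable. The count itself probably started the divisions. Ordering fresh drug will leave that exposure unchanged, and fixing this dish will put contracting rings into your arrested sample.

**Remedy:** Start again, and protect the main culture from light until it is fixed.

1. Prepare 100 µM drug by adding stock to rapidly vortexed calcium-free seawater. A 50 µM dose permits considerable furrowing.
2. Transfer embryos into it roughly an hour before first cleavage, at 10–15°C.
3. Leave the dish covered in a dark incubator. Never set it on a lit stage.
4. Judge developmental timing from siblings given solvent alone.
5. Inspect only disposable 200–300 µL aliquots, briefly and with weak transmitted light.
6. Fix unexposed embryos in a dim room.

Mild elongation or a shallow waist about 20–30 minutes after controls cleave is normal. A second nucleus eventually appears too, because the nuclear cycle carries on with a delay.

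**Confirmation:** At about 140–160 minutes after fertilization, photograph two small arrested samples in low light. Cover one, and light the other at full power for 5–7 minutes, leaving the drug in both. Watch for lamp heating and keep their temperatures equal. Photograph both again, tallying furrows separately from complete divisions. Prompt constriction confined to the lit sample implicates the lamps. On staining, look for broad bands of myosin clusters in the covered sample and tightly concentrated actin and myosin in released furrows.

**Limits:** Release is known only qualitatively in this species. Drug inactivation is an inference, warming may play a part, and the threshold, active wavelengths and share of embryos finishing division are unknown. Test a range of exposures at your own lamp distance and sample volume.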